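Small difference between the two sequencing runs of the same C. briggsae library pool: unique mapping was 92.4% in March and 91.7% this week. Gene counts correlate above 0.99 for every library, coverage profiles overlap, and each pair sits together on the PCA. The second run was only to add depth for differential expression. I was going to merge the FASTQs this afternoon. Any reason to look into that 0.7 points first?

No, go ahead and merge. A 0.7 point shift is ordinary variation between runs, and your correlations, coverage and PCA already show that they agree where it matters.

Concatenate the files for each library, keeping the runs in the same order for R1 and R2 if they are paired. Plain cat works on gzipped FASTQs. Check that the merged read counts equal the sum of the two runs, and keep the originals for archive submission.

Since you already have counts from both runs, you could simply sum them, for example with collapseReplicates in DESeq2, provided the reference and settings were the same. Either way, each library remains one sample in the differential expression analysis.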